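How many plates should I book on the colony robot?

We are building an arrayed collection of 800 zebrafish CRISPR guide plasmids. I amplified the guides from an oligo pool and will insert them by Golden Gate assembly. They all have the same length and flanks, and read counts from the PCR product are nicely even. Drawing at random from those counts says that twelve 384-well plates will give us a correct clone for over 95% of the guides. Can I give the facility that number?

That booking could leave you hundreds of guides short. Your simulation samples PCR molecules, but the robot samples colonies. Assembly, transformation and plating can change abundances severely, even with matching lengths and flanks. The forecast might be ten to forty-odd percentage points high, and extra plates barely help with guides that have become rare. That range rests on little evidence, and some pools clone evenly, so measure yours.

Aim for far more independent transformants than picks, and keep outgrowth short. Scrape plates holding many more colonies than you will pick, and sequence their plasmids with minimal amplification. Save sister plates for the robot.

Expected recovery after N picks is the average of 1 − (1 − u·p·q)^N over all 800 guides. Here p is each guide's frequency in the scrape, or zero if unseen. Sequence a few dozen individual clones to estimate q, the sequence-perfect fraction, and u, the fraction of picks that are pure and readable.

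Book in batches from that curve. If it levels off too low, reclone or reorder the missing guides as a smaller pool.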